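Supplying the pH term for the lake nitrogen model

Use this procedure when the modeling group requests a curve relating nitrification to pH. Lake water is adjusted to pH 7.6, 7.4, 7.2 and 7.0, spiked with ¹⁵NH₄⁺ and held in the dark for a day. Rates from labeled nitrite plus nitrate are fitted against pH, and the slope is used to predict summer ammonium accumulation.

The customary calculation divides labeled product formation by the initial label fraction, which ignores any unlabeled ammonium released afterward. Dilution that varies with pH would pass straight into the slope. In at least one lake, this calculation gives a 10–15% decrease between pH 7.5 and 7.2 that nitrite isotope dilution does not show, for reasons still undetermined.

1. Measure starting and final ammonium concentration and ¹⁵N fraction at every pH. Agreement among replicates cannot expose a bias they share.
2. Try recalculating each rate as excess ¹⁵N in product divided by time and by that treatment's mean excess fraction. This allows for a changing substrate label.
3. Fit both sets of rates, so you can see how much of the slope depends on the calculation.
4. If ammonium isotopes are unavailable and rates are around 0.5 µM per day, include matching ¹⁵NO₂⁻ bottles. Mark conflicting responses as unresolved, because neither method is known to be superior.
5. If correction flattens the curve, submit it without an inhibition term. If a slope remains, reproduce it with fresh water and then submit it.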